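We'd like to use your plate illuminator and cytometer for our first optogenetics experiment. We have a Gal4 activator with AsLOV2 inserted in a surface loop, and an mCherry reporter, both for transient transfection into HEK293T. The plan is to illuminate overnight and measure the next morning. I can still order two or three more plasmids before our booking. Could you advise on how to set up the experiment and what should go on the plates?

I'd order these three controls:

- Gal4 without the insert shows maximum activity and any general effects of light.
- Your construct with Q513L (full-length phototropin numbering) is my first choice of dark-state control, as it disrupts the relay from the flavin to the Jα helix. The usual Cys450 mutants can still switch substantially overnight. Q513L doesn't lock every fusion, so check that its output in both light and darkness resembles your unlit original.
- A constitutive iRFP670 plasmid lets you gate on transfected cells without absorbing much blue light.

Seed two identical black-walled, clear-bottomed 96-well plates at about 15,000 cells per well. The next day, transfect 100 ng per well, starting with 10 ng activator, 70 ng reporter and 20 ng marker. Run all three activators in triplicate, plus reporter without activator, untransfected cells and single-colour controls. Add wells with 1 and 3 ng activator, topped up with empty vector, since excess activator can mask switching. Fill the edge wells with PBS.

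Start illuminating about six hours after transfection, before much mCherry accumulates, because loop insertions often switch off in light. Try 450 to 470 nm at 1 mW/cm², 10 seconds on and 20 off, for 18 to 20 hours. Keep the other plate in loose foil in the same incubator, and handle both under red light. Check beforehand that illuminated medium stays at 37 °C.

Collect about 10,000 live, single, iRFP-positive cells per well and compare median mCherry, subtracting the autofluorescence of untransfected cells before calculating dark/light ratios. If the signal is weak, extend to 40 hours next time.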